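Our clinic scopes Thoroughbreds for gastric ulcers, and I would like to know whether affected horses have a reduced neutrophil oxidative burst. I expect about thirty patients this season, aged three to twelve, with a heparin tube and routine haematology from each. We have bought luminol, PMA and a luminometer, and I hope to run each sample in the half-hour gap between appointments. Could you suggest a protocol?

Arrange for someone to read each sample for at least 90 minutes. With the recipe below, expect maximum light at roughly 50–60 minutes, although deer and pigs reach theirs in 10–15. Stopping at the next appointment would miss the peak and much of the output, and a late responder would look suppressed.

Set up within 30 minutes of collection, using 90 µl of 10⁻⁴ M luminol, 10 µl of blood and 10 µl of 10⁻⁵ M PMA, which gives about 0.9 µM. Substitute buffer for PMA in a second tube. Incubate both in darkness at 37.5 °C, measuring at five-minute intervals.

Equine timing is not yet well established, so treat your first few patients as a pilot. Their signals must visibly decline before you stop. Prolong the run if they do not, and recheck after any change in temperature or PMA concentration.

Express light per neutrophil and specify a whole-curve mixed model in advance, with random horse intercepts and autoregressive errors. Assess age by AIC, and keep peak and area secondary. Note lameness too, as it can accompany ulcers.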